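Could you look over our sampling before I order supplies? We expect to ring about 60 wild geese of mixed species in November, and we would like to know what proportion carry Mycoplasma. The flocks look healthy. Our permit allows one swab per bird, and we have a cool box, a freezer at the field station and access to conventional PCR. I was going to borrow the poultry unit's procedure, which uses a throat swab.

Spend your one swab on the cloaca. The poultry procedure targets airway organisms, whereas goose mycoplasmas favour the cloaca and reproductive tract, even in healthy wild flocks. Most birds may be positive there while only a few percent are positive in the throat.

Ease a sterile synthetic swab 1–2 cm into the vent and turn it against the lining, so that you collect more than faeces. Keep it cool in PCR-compatible medium and freeze it that day at −20 °C or below.

Screen by genus-specific 16S rRNA PCR, with an internal amplification control to reveal inhibition. Test positives for M. anserisalpingitidis first, then M. anseris, M. anatis and M. cloacale. Sequence the 16S product of any left unidentified, and confirm some M. anserisalpingitidis results by partial rpoB sequencing. Report positives over birds tested for each goose species, stating the site.

This advice rests on sparse evidence, mostly from dead birds, so your percentages may differ. If hunters can offer fresh carcasses, swab both sites and compare how many are positive at only one.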